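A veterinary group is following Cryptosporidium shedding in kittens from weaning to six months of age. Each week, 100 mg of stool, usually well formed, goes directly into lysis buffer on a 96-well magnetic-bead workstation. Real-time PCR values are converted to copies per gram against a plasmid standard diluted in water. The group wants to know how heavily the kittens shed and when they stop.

The standards are in water, whereas the unknowns contain whatever followed DNA out of the stool. Even from formed cat feces, that can inhibit nearly every reaction.

Product roughly doubles each cycle, so a delay of ΔCt leaves an apparent recovery of 100 × 2^(−ΔCt) percent. Three cycles hide almost nine tenths of the signal, and light shedding disappears.

The remedy must separate contaminants from DNA. Lipids dissolve in chloroform:methanol and DNA scarcely does, so wash before lysis and keep the solids. Under a hood, in resistant tubes, shake 100 mg with 1 mL of a 2:1 mixture for 30 seconds and vortex for 10. Centrifuge for 5 minutes at 2,000 rpm, discard both liquids, dry at 40°C until solvent-free, and extract. Expect roughly three to four cycles less delay.

Other workstations may differ, so test paired aliquots. Spike in an unrelated control target and calculate ΔCt as its Ct in extract minus its mean Ct in same-run water. Adopt washing if ΔCt falls and known positives come up no later. Dilute or repurify extracts still above 3.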